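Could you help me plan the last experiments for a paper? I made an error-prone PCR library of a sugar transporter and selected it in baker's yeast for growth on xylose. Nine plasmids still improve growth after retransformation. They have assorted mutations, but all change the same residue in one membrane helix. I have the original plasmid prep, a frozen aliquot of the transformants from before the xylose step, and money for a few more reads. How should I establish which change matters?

Most people would resequence the original prep, find the helix change absent, and conclude that selection had found it nine times. That read would settle little. A variant can be invisible in the bulk template and still fill most of a library after a PCR or cloning bottleneck, acquiring assorted other mutations along the way. Here is what I would do.

First, plate your frozen transformants on glucose medium that selects only for the plasmid, and sequence the gene from four random colonies. This is the best use of your remaining reads.

If the helix change shows up, assume for now that it came along with the library, and concentrate on mutations confined to your winners. If it doesn't, read more colonies before writing that it was enriched. Four will miss a variant at 20% frequency about four times in ten.

Finally, build the helix change and your best candidates one at a time in a colony-purified, sequenced parent, and compare their xylose growth with that parent's in fresh yeast. Retry any inactive candidate together with the helix change, since it may depend on that background.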